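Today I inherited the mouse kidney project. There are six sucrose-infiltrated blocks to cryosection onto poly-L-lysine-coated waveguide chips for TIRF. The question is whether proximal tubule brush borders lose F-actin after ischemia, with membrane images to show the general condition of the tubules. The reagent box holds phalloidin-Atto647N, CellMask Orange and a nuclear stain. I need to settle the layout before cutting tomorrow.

Above all, I must keep phalloidin and CellMask on different chips, carrying adjacent sections. Combined, they leave bright, dense deposits on the waveguide that I could mistake for actin. Phalloidin alone does not, so I have no reason to replace the Atto647N.

I will label nuclei on both chips to find corresponding tubules, and measure actin only on the phalloidin chip, once I see that the signal follows brush borders and the surrounding surface is clear. On the membrane chip, I will first bleach chip-bound dye through the waveguide until the background steadies.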